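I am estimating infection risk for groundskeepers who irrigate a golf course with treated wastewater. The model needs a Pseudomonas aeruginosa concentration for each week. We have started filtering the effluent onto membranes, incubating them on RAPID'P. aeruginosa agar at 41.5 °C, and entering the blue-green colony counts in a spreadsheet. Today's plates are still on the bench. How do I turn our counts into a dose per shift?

Fix the counts first. Your rule misses the brown-tinged majority of effluent P. aeruginosa, and plain blue or green colonies are mostly something else. Restreak all blue, green and brown colonies directly on the same agar for 21 ± 3 hours at 41.5 °C, keeping those that regrow in these shades. About a quarter will fail despite having grown on the membrane, while almost every true colony survives this inexpensive check. Dose is then retained colonies divided by volume filtered, multiplied by exposure volume per shift. These proportions are provisional, so verify some isolates by MALDI-TOF.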